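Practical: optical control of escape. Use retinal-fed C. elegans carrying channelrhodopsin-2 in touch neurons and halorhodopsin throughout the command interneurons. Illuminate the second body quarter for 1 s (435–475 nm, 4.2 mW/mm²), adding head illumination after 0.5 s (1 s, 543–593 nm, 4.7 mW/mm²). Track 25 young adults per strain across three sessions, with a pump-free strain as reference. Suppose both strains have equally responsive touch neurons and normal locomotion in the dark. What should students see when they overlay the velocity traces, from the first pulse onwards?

Blue light on the second body quarter excites the anterior touch neurons ALM and AVM, which drive reversal through the command interneurons. Halorhodopsin, a chloride pump most responsive near 580 nm, should oppose that drive once yellow-green light reaches the interneuron cell bodies in the head.

The comparison assumes that the blue pulse does the same thing in both strains. Interneuron processes run through the illuminated region in the ventral cord, so any pump activation there would weaken reversal in only one strain and would not cancel. To separate the traces early, however, it would need to approach the inhibition produced by the head pulse. At 435–475 nm, halorhodopsin absorbs at very roughly a tenth to a fifth of its peak efficiency, the two irradiances are similar, and the blue field misses the cell bodies and nerve ring. Any early weakening should therefore be small beside the variation between worms.

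The yellow-green pulse could also affect the reference strain, but this band barely excites channelrhodopsin-2 and lies well away from the violet and blue light that worms avoid most strongly. It should leave their reversals essentially intact.

Students should see the traces fall together from forward to negative velocity within a few tenths of a second, remaining close until 0.5 s. Shortly after the head light comes on, the halorhodopsin trace should bend towards zero as backing slows or stops, while the reference worms continue reversing. The gap should be clearest at about 0.8–1.5 s, with its size depending on pump expression. Brisk forward movement is not expected during inhibition, because the forward command neurons also carry the pump. After 1.5 s, some worms may briefly resume backing, and both traces should return to forward crawling over the next several seconds.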